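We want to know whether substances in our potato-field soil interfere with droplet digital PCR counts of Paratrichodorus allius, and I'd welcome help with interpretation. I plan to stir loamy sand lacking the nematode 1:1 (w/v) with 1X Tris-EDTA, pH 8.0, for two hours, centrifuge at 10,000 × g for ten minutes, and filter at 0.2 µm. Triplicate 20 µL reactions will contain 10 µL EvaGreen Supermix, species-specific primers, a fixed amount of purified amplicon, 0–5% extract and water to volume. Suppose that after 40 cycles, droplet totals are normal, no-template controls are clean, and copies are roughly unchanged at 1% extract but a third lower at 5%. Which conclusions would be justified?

You could conclude that soluble material from this soil lowers the ddPCR count at 5% extract, with no detectable effect at 1%, provided the drop is well outside the spread of your triplicates.

Every reaction receives the same amount of amplicon, so a third fewer copies means that target is going uncounted. Normal droplet totals argue against failed droplet formation, and clean no-template controls argue against contamination or primer products inflating the baseline.

The extract also brings in EDTA, which binds magnesium, so it is natural to wonder whether the buffer is responsible. However, 1X TE contains 1 mM EDTA, which gives at most 0.05 mM in a reaction with 5% extract. PCR mixes contain roughly a few millimolar magnesium, so only about 1–3% of it would be tied up. That is far too little to cost you a third of the counts in an endpoint assay, and the added 0.5 mM Tris is also negligible. The effect can reasonably be attributed to the soil.

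The experiment does not identify the substance or distinguish impaired amplification from effects on fluorescence or template availability, but any of these counts as interference for your purpose. In practical terms, a 20 µL reaction tolerates about 0.2 µL of this extract, whereas 1 µL, equivalent to roughly 1 mg of soil, causes substantial undercounting. Keep carryover at or below the 1% level by dilution or cleanup.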